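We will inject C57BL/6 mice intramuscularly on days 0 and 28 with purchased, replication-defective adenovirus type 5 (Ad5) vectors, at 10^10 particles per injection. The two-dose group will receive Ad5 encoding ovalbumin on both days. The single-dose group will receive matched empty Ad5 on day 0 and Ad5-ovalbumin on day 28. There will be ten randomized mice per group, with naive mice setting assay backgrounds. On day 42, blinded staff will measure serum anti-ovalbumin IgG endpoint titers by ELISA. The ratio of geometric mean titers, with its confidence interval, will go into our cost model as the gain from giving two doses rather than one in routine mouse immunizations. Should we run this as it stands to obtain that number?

The cost model needs the titer after two doses divided by the titer after one dose as it would routinely be given. Randomization and blinding protect the measurement. Assuming a standard deviation of 0.3 to 0.4 in log10 titer, ten mice per group would give a 95% confidence interval extending about twofold either side of the ratio, which is adequate for a coarse estimate. Both groups are also sampled 14 days after their last injection and receive the same total number of particles.

That matching works only if the empty vector leaves the later response unchanged. Although it encodes no ovalbumin, it carries the full Ad5 capsid. A dose of 10^10 particles contains roughly 2 to 3 µg of highly immunogenic, particulate protein, and no replication is needed for it to prime a response. Neutralizing antibodies and vector-specific T cells develop within about two weeks, so both should be established by day 28.

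The next injection is unlikely to overwhelm that immunity. Even 1 µg of capsid-specific IgG contains about 4 × 10^12 molecules, or hundreds per injected particle. Some local transduction may persist in muscle, but ovalbumin must be made by transduced cells, so reduced entry and faster clearance mean less antigen. Reported effects on antibody titers differ, with prior Ad5 usually lowering them but occasionally raising them.

The two-dose group therefore gets an unimpeded prime followed by a hindered boost, just as it would in routine use. The single-dose group gets its only ovalbumin exposure against established Ad5 immunity, whereas a routine single dose goes into a vector-naive mouse. The interference does not cancel, because it belongs in the numerator but is artificial in the denominator. The expected result is an inflated ratio, which could suggest a large gain even if the second dose added almost nothing. Neither the naive background mice nor the confidence interval would expose this bias.

Replacing the empty vector with buffer removes the problem. Timing then matters, since titers after one Ad5 dose can keep rising beyond 14 days. Priming both groups on day 0 avoids crediting that rise to the second injection.

The study should not run as it stands. Give the single-dose group Ad5-ovalbumin on day 0 and formulation buffer on day 28, keep the two-dose group unchanged, and use their day 42 ratio in the cost model.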